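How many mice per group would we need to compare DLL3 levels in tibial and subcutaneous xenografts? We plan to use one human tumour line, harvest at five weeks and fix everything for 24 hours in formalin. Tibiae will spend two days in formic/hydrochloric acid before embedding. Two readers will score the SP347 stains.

**Best answer:** Only one of your groups gets an aggressive preparation step. Such a step may add signal or remove it, and extra replicates just measure that bias more precisely. Your tibiae could therefore score higher or lower because of decalcification, and you would credit the bone environment.

In cell lines, this exposure weakens genuine granular cytoplasmic staining and can make negative cells membrane-positive, for unknown reasons. I suspect xenografts behave similarly, so check before calculating numbers.

Split replicate negative, low and higher-expressing subcutaneous tumours, giving half your full process and half formalin alone. Negatives should stay negative, low expressers should remain detectable, and pattern and scores should hold within ordinary variation. Try formic acid/sodium formate at pH 2.2 alongside. Estimate your variance using a process that passes, and hold any membranous-only tibia from strong acid as indeterminate.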